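Seeing stained patches across a flow chamber, you might decide that a bacterial mutant still makes a fair biofilm. Yet those cells may merely have settled, and a brisker flow would sweep them off. The image records presence, and we read attachment into it. Whenever mere proximity earns a count, association is overstated.

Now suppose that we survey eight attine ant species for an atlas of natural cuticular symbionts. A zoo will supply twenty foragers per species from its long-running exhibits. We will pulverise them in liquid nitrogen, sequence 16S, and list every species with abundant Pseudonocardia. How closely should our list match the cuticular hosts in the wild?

Again, presence is standing in for a particular relationship. Native cuticular bacteria are our biofilm, while gut inhabitants and zoo acquisitions are our settled cells. Expect the list to err on the long side. And here we can't just flush, because these extras may be firmly established.

Captive attines can grow cuticular Pseudonocardia that their wild conspecifics lack, probably because their glands feed incomers too. Acromyrmex keeps native strains for years, but you can't extend that to other genera. Even wild ants mislead when pulverised, since several lineages have nearly identical bacteria in the gut. So mark the zoo records unknown, preserve young workers and foragers from several field colonies immediately, and sequence propleural plates separately from guts.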